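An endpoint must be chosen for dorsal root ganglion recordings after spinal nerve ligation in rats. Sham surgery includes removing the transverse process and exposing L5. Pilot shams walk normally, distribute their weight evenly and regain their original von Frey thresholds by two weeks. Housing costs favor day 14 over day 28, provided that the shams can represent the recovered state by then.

These observations cannot settle the date, because none measures how intensely a rat reacts to a painful force. Operated-side hyperalgesia can persist at two weeks despite normal thresholds, and may fade by four. The evidence is sparse and not every lab finds this, so check locally.

Run shams and age-matched naive rats before surgery and on day 14. On each hind paw, apply filaments rising from about 0.008 to 100 g, five times each and at least five seconds apart, without stopping at withdrawal. Assign 0 to no reaction, 1 to slight contraction, 2 to withdrawal, 3 to moving away and 4 to licking or biting.

For each session, integrate max(mean score − 1.2, 0) against force. Always use the same scale and limits, from the paw's preoperative threshold (mean score 1.2) to the top filament. Take endpoint minus preoperative area, floor it at zero, and review the unfloored values too.

Choose day 14 if the confidence interval for operated-side sham minus naive scores excludes a meaningful excess relative to naive retest variation. If it does not, consider day 28 and retest, or treat the shams as surgical controls. Record from naive ganglia as well.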